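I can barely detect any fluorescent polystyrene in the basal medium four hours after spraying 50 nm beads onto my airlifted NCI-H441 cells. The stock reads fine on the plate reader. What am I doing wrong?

Possibly nothing. A tight H441 layer often passes very few 50 nm beads in four hours, and the stock is far more concentrated than anything you'd collect.

- Check your detection limit by diluting beads in basal medium down to 0.1% of the deposited dose. Phenol red-free medium, black plates and a smaller basal volume help.
- Spray a cell-free insert with its underside wetted. If little passes, the membrane is trapping beads, which is common with 0.4 µm pores, so try 3 µm.
- Measure the apical rinse and cell lysate. If those are also low, check deposition and nebulizer clogging.

If those checks pass, extend to 24 hours or report transport as below detection. Ultrafilter any positive samples, because leached dye can mimic translocation.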